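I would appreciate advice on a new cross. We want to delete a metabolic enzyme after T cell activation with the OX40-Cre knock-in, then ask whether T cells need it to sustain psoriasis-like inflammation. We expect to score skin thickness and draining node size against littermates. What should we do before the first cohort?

Check the epidermis, because this driver recombines a Rosa26 reporter there and in hair follicles of healthy mice. If your gene is also lost from keratinocytes, littermate comparisons cannot assign either readout to T cells. Quantify deleted and intact alleles by PCR in sorted keratinocytes, T cells and B cells from healthy carriers and Cre-negative littermates. Deletion in B cells or noncarriers suggests a germline event, whereas a carrier's ear band proves none. If keratinocytes are recombined, start by trying mutant versus control marrow in irradiated Cre-negative hosts. Schedule the sort before the cohort.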